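Biologists map the histone H3.3 to find where the proteins that package DNA are being replaced fastest. Mostly that works. But at some edges of repressed regions in fly cells, H3.3 is high while directly measured replacement is low, perhaps because it stays put there. A crowded place, you see, needn't have many newcomers.

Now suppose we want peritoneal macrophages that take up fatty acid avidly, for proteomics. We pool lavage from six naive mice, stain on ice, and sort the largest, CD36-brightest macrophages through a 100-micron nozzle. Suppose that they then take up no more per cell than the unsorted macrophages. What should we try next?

Before you tighten the gate, notice that we selected on occupancy while wanting throughput. Occupancy rises when things are slow to leave and falls when they leave promptly. Our bright cells resemble those H3.3 peaks: plenty on display, with no assurance of activity. The dim ones probably have receptor tucked inside, and a stricter gate would only discard them more thoroughly.

We know which cells those are. Small MHCII+CD206+ macrophages carry less surface CD36 on ice than the big F4/80-high residents, yet take up more BODIPY C16. Give MHCII-high cells 20 minutes at 37 °C and their surface CD36 climbs. CPT1A, mitochondrial potential and Cd36/Pparg transcripts would all have steered us correctly.

So test fresh, unsorted lavage with 5 µM BODIPY C16 in RPMI containing 0.5 mM BSA, for 20 minutes at 37 °C. Wash twice cold, stain, and confirm the ranking in each mouse. Then sort on MHCII and CD206 together, without demanding large size or bright CD36.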